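Tag the bacterial shell proteins CcmK3 and CcmK4 on their tail ends, and they appear to associate only weakly. Move CcmK4's tag to its front end and the signal is strong. Clipping of the tail-tagged protein probably contributes, though the full explanation is unknown.

The human ion channel TRPM2 is similarly fussy. It works with one copy of a detection tag but barely with three, probably because they disturb the part that helps it open. In both cases, a seemingly trivial labelling choice changes the behaviour under study.

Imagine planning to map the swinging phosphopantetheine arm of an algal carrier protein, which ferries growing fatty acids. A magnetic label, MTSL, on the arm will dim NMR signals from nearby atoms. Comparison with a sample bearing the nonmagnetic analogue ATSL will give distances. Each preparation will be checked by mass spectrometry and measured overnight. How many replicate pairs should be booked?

Every pair would contain the same change of label, and repetition cannot average away contacts that a label creates. Swapping in ATSL resembles moving or tripling a tag. On one related protein, it restricts the arm to two long-lived states, probably stuck to the surface. The most revealing signals split in two, although the mass shows one species. Should the algal protein follow suit, weakened reference signals would understate the dimming, and every replicate would agree on distances that are too long.

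Book each replicate as one MTSL sample measured twice. Between sessions, switch off its magnetism with a fivefold excess of ascorbate, or vitamin C, for two hours at 25 °C. Check that the pH is unchanged, that dimmed signals have finished recovering, and that none is doubled relative to the protein without the label. Then use the scatter among a few such samples to decide how many more are needed.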